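Dear student,

Whenever recovery depends on a trait that varies within a sample, what you collect can misrepresent what you had.

Cells from one kind of adrenal tumour, grown in domes of gel, migrate out and form organoids on the surrounding plastic. Someone harvesting only the dome gets a dense clump of cells and may call a productive culture a failure.

Likewise, skinning a red deer takes one worm species' nodules off with the hide and leaves most of another's over the back muscles. Examining more hides won't repair the survey, because each has been through the same separation. Now consider your plan.

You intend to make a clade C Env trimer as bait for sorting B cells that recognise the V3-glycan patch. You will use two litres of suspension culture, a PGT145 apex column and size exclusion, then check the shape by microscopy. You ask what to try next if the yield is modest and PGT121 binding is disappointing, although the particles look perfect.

Your column keeps only trimers that its antibody grips well. The eluate is your dome or hide, and the molecules you want may be concentrated in what you pour away. Growing more litres would reproduce the bias, and redesigning the protein might waste a good bait.

You can see stray organoids and nodules, but microscopy won't reveal this loss. Equally native-looking preparations can differ at epitopes remote from the column antibody's site, probably because the selected trimers carry different glycans. In one clade C trimer, PGT145 material binds less PGT121, and less of the CD4-site antibody VRC01, than PGT151 or 2G12 material. I suspect the same of yours.

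Divide your next harvest among those three columns, and keep size exclusion identical. Compare the major epitope clusters by surface plasmon resonance with equal amounts captured, then make your bait from whichever preparation binds the most PGT121 per trimer.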